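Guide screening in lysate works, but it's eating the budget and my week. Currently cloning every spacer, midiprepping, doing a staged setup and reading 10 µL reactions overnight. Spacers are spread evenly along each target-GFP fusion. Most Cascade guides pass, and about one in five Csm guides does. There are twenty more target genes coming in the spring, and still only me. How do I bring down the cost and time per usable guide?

Your biggest saving is to stop cloning and midiprepping guides for the screen. Make linear promoter, repeat, spacer and repeat cassettes with a terminator by PCR from oligos, clean them up with beads in a plate, and clone only the winners. In E. coli lysate, protect them from RecBCD with GamS, typically a few micromolar, or Chi-site decoy DNA. If the repeats make PCR assembly messy, do the Golden Gate reaction and amplify straight from it.

For Csm, set everything up at once with less reporter, around 0.5 nM. Pre-expression strengthens Cascade repression but can erase Csm repression, so staging may be costing you usable guides. This may not hold for every Csm system, so run one working guide and a few failures both ways, each schedule with its own nontargeting control. If Cascade needs its head start, stage those wells together.

Next, change where you put Csm guides. Cascade mainly needs a good PAM, whereas Csm needs accessible RNA and may not repress at late sites, so even spacing probably wastes candidates. Plot your existing results against position and predicted accessibility, which costs nothing. Unless that says otherwise, favor unstructured sites near the start of each target's transcript. Check that guides are antisense and that the target's 3′ flank doesn't pair with the crRNA tag, which keeps Cas10 off. Start with two Cascade and four or five Csm guides per gene, ordering more only for failures.

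Drop to 5 µL in sealed V-bottom plates, using a master mix and multichannel. Going much smaller by hand tends to cost you the savings in repeats. Screen in single wells, with replicated nontargeting controls for each reporter and a known good guide on every plate, then retest the best two in triplicate. Check your old curves too: if rankings settle by four to six hours, you can get answers the same day, although overnight reads cost little labor.

Before spring, run about eight known good and bad guides through the new workflow to check that the good ones still pass. If linear templates disappoint, use minipreps with an extra column cleanup. Finally, make one large batch of each effector plasmid and reserve a single lysate lot, so you only calibrate once.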